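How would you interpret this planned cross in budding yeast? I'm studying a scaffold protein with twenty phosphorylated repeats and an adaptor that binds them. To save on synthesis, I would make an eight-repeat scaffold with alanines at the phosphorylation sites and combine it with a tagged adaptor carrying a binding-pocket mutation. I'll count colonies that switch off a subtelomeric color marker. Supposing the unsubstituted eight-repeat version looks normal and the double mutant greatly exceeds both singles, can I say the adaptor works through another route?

Not from those strains, because your double also lacks twelve repeats. In fission yeast, shortening the Spt5 array produces strong synergy between a phosphorylation-blocking allele and a tagged Prf1 binding mutant, whereas the native-length double resembles the singles. The shortened control looks normal there too. Your proteins may behave differently, but that is good reason to check.

Pay for the twenty-repeat version, substituted throughout, and place it at the endogenous locus. At each length, assay the unsubstituted strain, both singles and the double together. Include the tagged wild-type adaptor with every scaffold allele, since a tag can mimic a binding mutation. The pocket mutant on the unsubstituted eight-repeat scaffold will show whether shortening suffices for any synergy.

Use roughly 1,000 cells per genotype in three or four replicates, and report intervals. Given negligible background and single-mutant frequencies a and b, expect a + b − ab under independence and about max(a, b) under epistasis. Even full-length synergy needs support from binding data and another phenotype, as weak alleles in one pathway can synergize. Claim another route only on the strength of the twenty-repeat strains.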